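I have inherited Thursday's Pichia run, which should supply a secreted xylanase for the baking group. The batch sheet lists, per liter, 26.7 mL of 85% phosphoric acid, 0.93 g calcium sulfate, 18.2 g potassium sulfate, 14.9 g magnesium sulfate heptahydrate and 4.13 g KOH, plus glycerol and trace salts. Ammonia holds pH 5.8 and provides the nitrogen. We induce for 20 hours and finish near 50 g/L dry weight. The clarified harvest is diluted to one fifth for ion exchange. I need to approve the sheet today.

First I should work out how much ammonium the cells start with, using the acid that actually goes into the vessel. At this pH, with everything in mM, ammonium is about 1.1 times the phosphoric acid minus the KOH. The sheet gives roughly 390 mM acid and 74 mM KOH, so setting the pH will bring in around 350 mM.

I check because basal salts cut to one fifth take up only about 70 mM, and pH control does not guarantee that this small reserve lasts. Such cultures can lose their whole secreted product to sudden proteolysis, which is why they should get about 5 g/L ammonium chloride before inoculation.

These amounts, though, are the full-strength recipe. Our fivefold dilution happens after the cells have been removed, so it takes no nitrogen away from them. With moderate biomass and a short induction, I have no reason to add a salt that would raise the conductivity of the column load. I will approve the sheet as written and sample on our normal schedule.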